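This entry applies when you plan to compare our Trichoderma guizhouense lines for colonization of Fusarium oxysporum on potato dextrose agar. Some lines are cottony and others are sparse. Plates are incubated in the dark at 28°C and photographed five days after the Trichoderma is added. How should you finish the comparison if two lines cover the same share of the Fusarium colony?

1. Record coverage, which measures surface spread. It misses thickness and entry along the agar, so a cottony line can colonize more heavily at matching coverage.
2. Harvest each whole Fusarium colony, overlying Trichoderma included, so that every layer is sampled.
3. Extract DNA and count Trichoderma copies by absolute qPCR, using validated specific primers so that host DNA isn't counted.
4. Note sporulation, because spores and dead cells also contribute DNA.
5. Compare both measures on three or four plates per line, since published evidence is thin. If they disagree, report both.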